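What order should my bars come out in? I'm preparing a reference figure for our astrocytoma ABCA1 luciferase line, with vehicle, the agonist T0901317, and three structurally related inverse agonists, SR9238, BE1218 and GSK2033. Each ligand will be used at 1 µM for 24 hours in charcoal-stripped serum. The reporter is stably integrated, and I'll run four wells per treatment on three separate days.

Best answer: Uneven transfection is the stock worry with luciferase comparisons, but a stable line removes it. What catches my eye is the temptation to predict three results from one category. Categories come from particular assays, and similar molecules can part company when tested on a different promoter or cell type. The explanation is probably that small structural differences change which coregulators join the receptor.

If you expect three short bars, one will look like an error. You might discard a good stock as contaminated, or keep repeating the plate, and lose a real pharmacological difference.

Expect T0901317 at the top, then BE1218, then vehicle, with GSK2033 and SR9238 below it. BE1218 partially activates this reporter even though it shares its label and scaffold with two suppressors. You couldn't work that out from the structures, and since earlier reports disagree, treat its position as provisional.

To label the figure, run a dilution series of each ligand in your own medium, going no higher than 1 µM at first. Set vehicle to zero and the T0901317 maximum to 100, allowing negative values. Check endogenous ABCA1 and viability too. TR-FRET for SRC1 recruitment to LXRβ makes good backup, though full recruitment can accompany only partial induction. Then group the bars by their measured sign and size, leaving differences within replicate error unranked.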